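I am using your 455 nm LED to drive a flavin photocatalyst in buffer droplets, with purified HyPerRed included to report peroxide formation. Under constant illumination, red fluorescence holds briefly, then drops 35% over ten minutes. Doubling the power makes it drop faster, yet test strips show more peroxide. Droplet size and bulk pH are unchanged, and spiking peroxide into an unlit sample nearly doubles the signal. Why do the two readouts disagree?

Most likely the strips are right, and the illumination is damaging HyPerRed while it makes peroxide. The sensor saturates at low peroxide concentrations and can only brighten about twofold, while the loss keeps accumulating, faster at higher power. The initial plateau may be the rise and the loss briefly cancelling.

There are three causes worth separating, likeliest first:

1. The excited flavin is attacking the protein, directly or through singlet oxygen and radicals. Less light or catalyst will slow this, but separating the sensor from the reaction is the dependable fix, since scavengers can also change your peroxide yield.

2. The 455 nm light is bleaching or photoswitching the sensor directly. Its mApple-derived chromophore is sensitive to blue light, and bleaching alone can outweigh the peroxide response. Switching should reverse in the dark, so you can read after a fixed pause, whereas bleaching requires a lower dose or a correction. To correct it, run peroxide-insensitive HyPerRed-C199S in matching droplets, normalize both probes to their starting values, and divide sensor by control at each time and power. Peroxide gives a ratio above 1. This assumes both fade alike, which may not hold if flavin attacks the sensing cysteine.

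3. The droplet pH is falling without showing in the bulk measurement. HyPerRed dims with acidification, so if your buffer is weak or you measured outside the droplets, repeat with 50 to 100 mM buffer.

To tell them apart, oxidize the sensor with your usual peroxide spike, then illuminate it for ten minutes with and without flavin, alongside an unlit sample read on the same schedule. Extra loss with flavin indicates sensitized damage, while loss without it indicates a direct light effect. Leave the samples dark for ten minutes to check for recovery. A strong signal from fresh sensor added afterwards supports damage to the original protein.

For your next run, I'd illuminate without HyPerRed, sample at 0, 1, 2, 5 and 10 minutes, and add the sensor with the LED off. Dilute samples into its responsive range and prepare peroxide standards in the same flavin mixture. Pretreat a duplicate with catalase to confirm that the response is peroxide.

If you need firmer concentrations, use a ferrous oxidation xylenol orange assay on those samples. Amplex Red also works, but keep it dark, because light and flavin generate false signal.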